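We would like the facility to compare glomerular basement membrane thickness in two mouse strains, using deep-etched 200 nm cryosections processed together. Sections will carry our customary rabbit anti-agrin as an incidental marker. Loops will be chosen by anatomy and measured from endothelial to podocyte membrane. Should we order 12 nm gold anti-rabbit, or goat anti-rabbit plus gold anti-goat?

Batch differences in shrinkage would be most people's concern, but processing the strains together covers that. We also notice that your label must enter closely packed material, where restricted access makes things look scarcer than they are. Intact leaf hairs, for example, look short of pectin after brief staining, probably because dye seeps in slowly.

Your agrin may well label sparsely, probably because the matrix impedes gold. If you were mapping it, we would add the unconjugated goat antibody as a bridge. But missing particles can only distort a result that depends on particles. You will select loops and place both boundaries by structure, so the thickness will be the same with three particles or three hundred.

Order the gold anti-rabbit. We will apply it after the primary at about 1:15 for two hours, then wash, fix and measure as usual.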